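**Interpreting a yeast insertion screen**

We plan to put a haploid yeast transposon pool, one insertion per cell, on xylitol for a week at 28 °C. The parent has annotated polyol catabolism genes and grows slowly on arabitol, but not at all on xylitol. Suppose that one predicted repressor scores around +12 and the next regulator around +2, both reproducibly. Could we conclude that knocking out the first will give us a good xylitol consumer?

**Best answer**

Not yet. Ask what the winner would have beaten. When the reference population is idle, a lineage that creeps along for long enough ends up thousands of times enriched. And a collection of single changes says nothing direct about what two would do together.

Your zero is a yeast that doesn't grow, so +12 could describe a knockout far too slow to be useful. Dismissing the +2 could then cost you the other half of the solution. In a bacterium, a weakly enriched repressor can be useless to delete alone and yet give robust growth when deleted with the winner, probably because each shuts off a different part of the pathway. That rests on one gene pair, and I can only suspect it in yeast.

To find out, run the pool on arabitol and glucose as well. Among regulators above 1 on xylitol, with t-scores above 4, look for one that rises strongly on arabitol but not glucose. Neighbouring operons are a useful clue in bacteria, but in yeast you should lean on the known targets of homologs. Then make the top knockout, the best-supported partner knockout and the double together, without waiting for either single to work. Compare lag, rate and final density with the parent on both polyols, in replicate. Settle for one deletion if it performs as well as two.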